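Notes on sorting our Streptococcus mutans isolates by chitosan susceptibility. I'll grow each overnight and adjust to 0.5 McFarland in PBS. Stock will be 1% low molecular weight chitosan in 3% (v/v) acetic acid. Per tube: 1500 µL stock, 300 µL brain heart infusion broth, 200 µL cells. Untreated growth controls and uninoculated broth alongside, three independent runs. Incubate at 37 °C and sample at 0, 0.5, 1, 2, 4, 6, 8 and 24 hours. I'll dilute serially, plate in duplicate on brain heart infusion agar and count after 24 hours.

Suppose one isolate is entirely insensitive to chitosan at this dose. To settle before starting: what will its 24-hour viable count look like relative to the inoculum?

The stock makes up three quarters of each 2 mL tube, giving 0.75% chitosan and 2.25% acetic acid, or about 0.39 M. The broth falls to 15% of its normal strength, and the cells start at roughly 10^7 CFU/mL. An isolate that is indifferent to chitosan must still survive that solvent.

Little is available to neutralise the acid. Chitosan supplies roughly 35 to 40 mM amino groups, while the diluted broth and PBS add several millimolar phosphate and some peptides. The acid exceeds these nearly tenfold, so the pH should settle at roughly 3.8 to 4.0. With a pKa of 4.76, about 0.34 M remains undissociated and able to cross cell membranes.

The acid tolerance of S. mutans might seem protective, but growth stops at around pH 4.5 to 5, and concentrated weak acid is much harsher than mineral acid at the same pH. Acetic acid enters within seconds to minutes and releases protons in the cytoplasm. Exporting them costs ATP, yet the diluted broth provides only about 2 mM glucose, and glycolysis fails as the cell acidifies. This defence is unlikely to last for 24 hours. Dilution before plating ends the exposure but cannot revive dead cells, and untreated controls lacking the acid will make the killing look like an effect of chitosan.

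The insensitive isolate's 24-hour count should therefore be several logs below the inoculum, quite possibly below detection, and it would be wrongly classed as susceptible. Before starting, the chitosan should be dissolved in much less acid and the final mixture adjusted to about pH 5.8 to 6.0, with adequate broth and a check for precipitation. Each isolate also needs a chitosan-free control matched for acetate, pH and broth strength. Susceptibility can be scored against that control once it is shown to remain viable.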